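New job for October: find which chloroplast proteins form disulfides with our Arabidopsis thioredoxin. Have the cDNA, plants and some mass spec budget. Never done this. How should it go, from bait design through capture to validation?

I'd capture targets from stromal extract with a single-cysteine trapping mutant, then confirm the best in plants.

1. Remove the transit peptide and change the second active-site cysteine to serine, so mixed disulfides persist. Express it His-tagged in E. coli, alongside a control lacking both active-site cysteines.
2. Couple 1 to 2 mg of each to CNBr-activated Sepharose. Reduce with DTT just before use, then wash it out thoroughly.
3. Isolate chloroplasts at the end of the night, when targets are oxidized and starch is low. Prepare stroma with protease inhibitors and no reductant.
4. Incubate each resin with 5 to 10 mg of protein at pH 8 for one to two hours. Wash with 500 mM NaCl, then detergent, then plain buffer, and elute with 10 to 20 mM DTT.
5. Alkylate, digest and run LC-MS/MS on three or four biological replicates, ranking enrichment over the control. 2-Cys peroxiredoxin is a useful positive.
6. Validate five to ten hits by testing reduction by wild-type thioredoxin, mutating target cysteines, and comparing light and dark thiol-labelling gel shifts in wild-type and knockout plants.

Resin traps blur isoform specificity. If that matters most, express tagged bait with its transit peptide in plants, acid-quench, alkylate with NEM and immunoprecipitate. Stable lines take months, so start those now, and sow plants for stroma five weeks ahead.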